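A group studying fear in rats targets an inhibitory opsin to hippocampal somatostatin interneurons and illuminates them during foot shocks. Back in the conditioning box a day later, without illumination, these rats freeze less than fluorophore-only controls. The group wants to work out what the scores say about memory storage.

Freezing requires both storage and retrieval. Silencing disinhibits certain principal cells, probably recruiting them into a memory that natural cues reactivate poorly. Absent and inaccessible memories therefore both predict low laser-off freezing.

Restoring the silencing can separate them. Using training light settings, record two minutes off, three on, and two off in training and novel contexts, counterbalanced and shock-free. Calculate light-on minus initial percent freezing. A reversible rise in either context, absent in fluorophore controls and opsin rats shocked without light, demonstrates storage.

The evidence comes from mice and is mixed, so verify it in your rats.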